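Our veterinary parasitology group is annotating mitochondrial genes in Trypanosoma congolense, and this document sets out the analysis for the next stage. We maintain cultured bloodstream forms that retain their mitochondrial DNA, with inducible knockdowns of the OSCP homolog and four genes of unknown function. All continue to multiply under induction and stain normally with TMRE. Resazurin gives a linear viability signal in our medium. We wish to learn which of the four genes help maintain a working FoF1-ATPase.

The natural first choice would be an oligomycin titration, since that drug hits the enzyme itself. In bloodstream T. brucei, however, it tends to give only about a twofold change for severe depletion, too little to expose milder defects reliably. Carboxyatractyloside, acting on the ADP/ATP carrier upstream, can give upward of tenfold. It will be our leading candidate, although its support is narrow and transfer to T. congolense cannot be assumed.

1. We will establish whether the enzyme sustains membrane potential by hydrolyzing ATP in our cells, checking whether oligomycin depolarizes them. The rationale depends on the carrier supplying that ATP.
2. We will compare the two inhibitors in OSCP and parental cultures, induced and uninduced. Selection will rest on shift relative to replicate error, with no credit for potency. If neither discriminates, we will use direct biochemistry.
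3. Purchasing and solubility checks will allow for millimolar carboxyatractyloside, because intact cells may need far more than permeabilized ones.
4. Induction will start at four days and be tuned by immunoblots and cell counts, so that preformed complexes have time to decline.
5. Paired cultures will occupy the same plate, each normalized to its own no-drug wells. Nine or ten concentrations, threefold apart and anchored by the pilot, will span about four logs.
6. The statistic will be the uninduced EC50 divided by the induced EC50, stated as a minimum if the uninduced culture never reaches 50% inhibition. Variation among parental log ratios will define the hit boundary.
7. Hits will undergo blue native immunoblotting for monomers, dimers and free F1, a carrier immunoblot, and safranin O measurement of ATP-driven polarization in permeabilized cells. These help distinguish enzyme defects from supply defects.

Ratios will not be interpreted as the extent of complex loss, and assembly factors may respond differently from structural subunits. Cultures that cease growing will be assayed directly at early time points.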